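Read hastily, a splicing reporter can suggest that a test sequence does nothing because it behaves like a published neutral insert. But that insert may carry an overlooked motif that suppresses the splice site. A true suppressor then looks inactive, until several unrelated inserts reveal the real baseline.

Similarly, malaria parasites engineered to lose a transport protein when a drug is withdrawn can transport equally with and without the drug. Both cultures may be impaired, possibly because the drug never fully restores expression, and comparison with the unmodified parent exposes this. In each case, the control already does what the treatment should do.

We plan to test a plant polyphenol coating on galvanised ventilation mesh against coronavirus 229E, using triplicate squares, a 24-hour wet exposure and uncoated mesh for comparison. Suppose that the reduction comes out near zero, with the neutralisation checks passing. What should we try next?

The zinc surface could be our suppressing insert, and we have nothing equivalent to the unmodified parent. If it inactivates virus, we will underrate the coating and reformulate needlessly. This is only a suspicion for zinc and 229E, but bare stainless-steel filter can cost the related OC43 about 4.5 log beyond normal decay in a wet day.

1. Inspect absolute titres. A loss well above 1 log on bare mesh calls for investigation.
2. Repeat with at least three sterile plastic dishes, matched in inoculum, film, duration and recovery.
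3. If bare mesh yields far less than plastic, dry 75 µL on all three surfaces in the cabinet for about three hours, then titrate.
4. Credit the coating with its reduction against bare mesh only once mesh and plastic agree.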